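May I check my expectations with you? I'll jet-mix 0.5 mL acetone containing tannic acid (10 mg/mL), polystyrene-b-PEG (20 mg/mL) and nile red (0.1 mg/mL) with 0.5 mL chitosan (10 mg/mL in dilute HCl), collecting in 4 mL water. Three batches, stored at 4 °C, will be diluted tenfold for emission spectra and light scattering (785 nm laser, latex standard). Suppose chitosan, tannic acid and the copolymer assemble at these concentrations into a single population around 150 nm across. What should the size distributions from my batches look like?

Your 5 mL will contain about 2 mg/mL copolymer, 1 mg/mL each of tannic acid and chitosan, and 10% acetone. Jet mixing takes a few milliseconds, against roughly tens for assembly, so the batches should form under similar conditions.

I considered whether nile red could alter that assembly, but you have only 0.05 mg in 20 mg of solids, or 0.25%. It is uncharged and should sit in the hydrophobic cores. Shifting size or charge appreciably would probably take several percent. It also absorbs essentially nothing at 785 nm, so fluorescence won't disturb the sizing.

Tenfold dilution could loosen the tannic acid complex, but polystyrene blocks exchange extremely slowly in 1% acetone, and tannic acid binds both chitosan and PEG at many points. Wholesale disassembly during a measurement lasting minutes is unlikely. Up to 0.4 mg/mL of particles should also give ample scattering.

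I would expect three closely overlapping single peaks near 150 nm, with means within roughly 10% of each other and polydispersity indices around 0.1 to 0.25. They will be broader than the latex peak, and number-weighted plots will peak lower than intensity plots. Let the samples reach instrument temperature first, since cold water's higher viscosity would inflate the apparent size.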